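Ubiquitination assays are meant to show that a carrier protein hands the tag ubiquitin to a ligase. With the truncated ligase HUWE1, however, a carrier unable to hold ubiquitin can still promote product formation, for unknown reasons. Leaving a component out thus tests its presence as well as its chemistry.

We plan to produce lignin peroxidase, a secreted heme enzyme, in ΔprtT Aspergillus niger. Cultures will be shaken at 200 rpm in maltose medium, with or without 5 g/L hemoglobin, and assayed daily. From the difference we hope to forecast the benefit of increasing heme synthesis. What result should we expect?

This design likewise withdraws a whole protein to test one capability, so any benefit of its mere presence is credited to that capability. Hemoglobin stands where the carrier stood, with heme donation in place of tag transfer. Activity may rise, but the forecast could be far too generous.

For lignin peroxidase this needs testing. With manganese peroxidase in the same host, heme-free soy or milk can deliver hemoglobin's gain while hemin delivers none, although results differ between groups.

Unlike a disabled carrier, an unrelated protein may be a poor match. Albumin yields only a fraction of that gain and can wrongly suggest heme limitation. Include 5 g/L soy and 7.5 g/L skim milk, each with and without fresh hemin, and base the forecast on what hemin adds.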